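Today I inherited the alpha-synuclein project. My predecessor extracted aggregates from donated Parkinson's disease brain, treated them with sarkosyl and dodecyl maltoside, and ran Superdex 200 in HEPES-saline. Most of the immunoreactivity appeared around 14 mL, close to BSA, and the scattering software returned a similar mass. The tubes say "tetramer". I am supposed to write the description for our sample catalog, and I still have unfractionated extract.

I cannot copy that label yet, because micelles would emerge in about the same place. Detergent-treated rodent prions can elute there while being far larger, apparently held on the matrix until micelles sweep them off. Their protease-resistant particles in late disease are mostly hundreds of kilodaltons to megadaltons, though small oligomers can prevail early or after amplification in vitro. Even for prions the results differ among labs, and synuclein needs its own test.

My priority is therefore a sucrose velocity run of the extract and the 14 mL fraction, alongside monomer and size standards. I will include a gradient with detergent and match sample density to the top layer, so that nothing concentrates and reaggregates at an interface. Real tetramers should barely move down.

I will also inject the detergent mixture alone. If it gives the same scattering peak, that mass tells me nothing about synuclein. Then I will repeat the column with both detergents throughout, where earlier elution would suggest sticking.

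Until I have a sedimentation bound, the catalog will read "14 mL fraction, size undetermined".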